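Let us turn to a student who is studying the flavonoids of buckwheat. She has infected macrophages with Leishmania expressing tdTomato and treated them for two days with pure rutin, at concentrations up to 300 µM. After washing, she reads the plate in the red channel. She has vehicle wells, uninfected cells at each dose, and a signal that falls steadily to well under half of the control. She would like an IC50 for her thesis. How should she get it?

You might hesitate on hearing "flavonoid" and "macrophage" together. Flavonol aglycones, such as fisetin, can leave a red background in these cultures at tens of micromolar. It can survive washing and be mistaken for parasites, which is why we get their IC50s by counting stained amastigotes.

But look at what she put in the wells. Rutin is a glycoside, with a sugar occupying the 3-hydroxyl position that is free in the troublesome compounds. The role of that group is still a hypothesis, but rutin itself reads cleanly in this kind of assay. She can confirm that at a glance, because her uninfected wells should stay level across the doses.

So she carries on with fluorescence. She subtracts the uninfected-cell background, divides each treated signal by the vehicle signal, takes that fraction from one, and multiplies by a hundred. Her doses span fifty percent inhibition, so nonlinear regression gives her the IC50. As with any compound, she reports it beside macrophage toxicity over the same two days. She has no need to repeat the series on slides.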